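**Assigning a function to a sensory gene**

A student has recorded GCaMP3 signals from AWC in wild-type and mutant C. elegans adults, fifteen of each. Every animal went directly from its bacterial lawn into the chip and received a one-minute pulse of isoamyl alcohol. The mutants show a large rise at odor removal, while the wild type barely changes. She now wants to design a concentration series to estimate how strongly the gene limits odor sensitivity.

Both strains came directly from food, a condition in which the wild-type removal response can be effectively absent. The mutant may therefore have lost control by feeding state, with no gain in sensitivity. Animals lacking the kinase CMK-1, for example, respond both fed and starved. Stronger odor is unlikely to settle the matter, since fed wild type can stay flat even at a 10⁻³ dilution.

The student should first establish a wild-type response. She holds separate groups off food for 0, 15, 30, 60 and 120 minutes, counting chip time, and selects the shortest reliable interval. Because laboratories have had mixed results, this pilot also tests the dependence in her hands.

She then images both genotypes fed and starved, with matched timing and at least ten animals per condition. She calculates ΔF/F₀ = (F − F₀)/F₀ from a fixed baseline and compares individual peaks with buffer-only switches. If starvation closes the gap, lost feeding-state control is the better explanation. If a gap remains, a concentration series in starved animals becomes worthwhile.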